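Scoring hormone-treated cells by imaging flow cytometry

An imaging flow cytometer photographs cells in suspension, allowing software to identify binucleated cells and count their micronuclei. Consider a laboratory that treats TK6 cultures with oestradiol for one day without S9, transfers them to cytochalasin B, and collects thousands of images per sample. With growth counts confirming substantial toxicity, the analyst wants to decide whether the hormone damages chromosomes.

Collecting more images cannot reveal micronuclei that have not formed. Oestradiol may need more than one day of contact, regardless of toxicity or subsequent recovery. Alongside 4-hour and 23-hour treatments, therefore, expose cultures for 48 hours, wash, and allow 23 hours in 4.5 µg/mL cytochalasin B before fixation. Use time-matched controls and a top concentration that roughly halves population doublings. Accept a negative only when all three schedules are valid and negative. Evidence for this timing is limited, so compare the schedules using identical image analysis settings.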